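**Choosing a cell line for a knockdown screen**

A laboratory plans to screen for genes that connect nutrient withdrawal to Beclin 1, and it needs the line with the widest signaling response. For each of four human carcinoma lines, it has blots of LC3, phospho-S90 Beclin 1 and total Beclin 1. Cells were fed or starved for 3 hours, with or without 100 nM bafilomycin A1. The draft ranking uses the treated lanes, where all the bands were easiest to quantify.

Every fed reference in this ranking was exposed to bafilomycin. Although the drug is added to stop lysosomal degradation, this dose and duration can also raise S90 phosphorylation in complete medium. A line that reacts strongly to the drug then has an inflated baseline, and it may rank last despite an excellent starvation response.

Rebuild the ranking from the drug-free lanes. For each line, define P as phospho-S90 divided by total Beclin 1, and rank by P(starved)/P(fed). If the fed band is too faint to measure, improve detection instead of substituting the treated lane. Report P(fed with bafilomycin)/P(fed) separately. Subtracting the drug's contribution from the starved, treated lane is unreliable because the two effects need not add.

The drug response has been described only qualitatively and in few cell types, so measure it in each candidate. Reactive oxygen species are the likely cause. To check, give separate fed cultures 5 mM N-acetylcysteine for 1 hour before drug or vehicle, and look for loss of the induced band. Retain the treated lanes for estimating LC3-II flux.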